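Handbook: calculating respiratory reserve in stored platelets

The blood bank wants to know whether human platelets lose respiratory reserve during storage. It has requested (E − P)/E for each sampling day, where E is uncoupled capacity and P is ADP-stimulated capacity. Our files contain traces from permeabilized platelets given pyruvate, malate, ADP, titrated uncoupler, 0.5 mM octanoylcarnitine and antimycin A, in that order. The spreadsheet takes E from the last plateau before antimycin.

1. Move the E reading to the uncoupled plateau before octanoylcarnitine. This addition can lower platelet flux, making reserve falsely small or even negative.
2. Subtract antimycin-resistant flux from E and P to remove residual oxygen consumption, then recalculate (E − P)/E for pyruvate and malate.
3. Apply no fixed correction to old values, because the loss has no established size. Check it against a vehicle injection.
4. Measure fatty acid oxidation, if requested, in a parallel ADP-stimulated run, because a late addition cannot give that capacity.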